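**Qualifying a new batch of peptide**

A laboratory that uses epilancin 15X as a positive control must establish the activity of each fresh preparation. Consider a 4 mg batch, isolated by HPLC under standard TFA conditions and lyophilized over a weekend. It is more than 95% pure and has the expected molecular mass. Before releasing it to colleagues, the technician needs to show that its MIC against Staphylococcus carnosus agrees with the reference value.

A fair comparison requires counterion exchange. Even prolonged drying leaves trifluoroacetate associated with the peptide's basic groups, and this salt can give a markedly higher MIC than the chloride. A sound batch may thus be rejected, although the wells contain too little trifluoroacetate to act on the organism directly.

The essential treatment is lyophilization from 2 mM HCl, carried out no fewer than three times. For 4 mg, each round uses about 12 mL of acid, followed by freezing in liquid nitrogen and drying overnight. The acid protonates the counterion, which leaves as TFA. Only the final solid is dissolved in sterile water. Its concentration is then measured, since the starting weight no longer applies.

The chloride should have an MIC of roughly 0.16 µM in brain-heart infusion broth, with 10⁵ CFU/mL incubated for 18 hours at 37 °C. A much higher value calls for fluorine NMR or ion chromatography to look for incomplete exchange. No conversion factor between the two salts is established, so anyone needing the difference must assay both together.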